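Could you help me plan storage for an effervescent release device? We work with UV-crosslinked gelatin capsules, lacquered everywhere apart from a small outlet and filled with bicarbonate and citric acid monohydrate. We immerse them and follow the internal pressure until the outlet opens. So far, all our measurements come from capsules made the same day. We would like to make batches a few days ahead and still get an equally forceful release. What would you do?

Your outlet is bare gelatin, and it gets wet as soon as immersion begins. It probably weakens from then on, so anything that delays gas production lowers the burst pressure. That includes drying the acid, whose water matters inside a nearly watertight shell. Expect drying to cost roughly 60%. Granulating, coating the powders or substituting fumaric acid also slows the gas too much.

For about three days of storage, I would do the following.

1. Keep the acid as the monohydrate. Weigh 1.2 parts bicarbonate per part acid, allowing about 420 mg for a size 000 shell.
2. Bring a nitrogen-purged glove box to 15–19% relative humidity. Do all mixing and filling inside, and seal the seams there with UV-curing glue.
3. Close the foil pouches inside the box, then heat-seal them.
4. Hold them at room temperature and omit desiccant. Chilled or desiccated shells tend to crack.

Pressure should hold, although firing will be slower. If that delay is unacceptable, retain the humidity control and make these changes together.

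1. Dry the acid under vacuum for three nights at 55 °C.
2. Use a more water-permeable polyurethane in place of lacquer next to the powder. This helps only with the enteric layer.
3. Dip the body and outlet three times in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. This protection matters most and can double the pressure or better.
4. Pressurize for 30 minutes in simulated gastric fluid, then transfer to intestinal fluid. Shells may split after about an hour in acid.

These recommendations rest on limited bench work with 0.5 mm outlets, so do not assume two weeks of shelf life. Collect traces from five or more capsules each, fresh and stored, with assembly humidity, lag, slope and rupture location. Caked powder and perforated walls point to reaction in storage, while a long lag with intact walls points to insufficient water. Finally, check the pressure against what your device needs, since a reproducible burst can still be too weak.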